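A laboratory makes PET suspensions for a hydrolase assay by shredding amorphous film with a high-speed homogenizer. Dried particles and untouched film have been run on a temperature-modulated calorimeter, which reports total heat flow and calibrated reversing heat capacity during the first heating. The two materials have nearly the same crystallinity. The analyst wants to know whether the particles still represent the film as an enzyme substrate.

Net melting enthalpy counts only crystals, so total heat flow gives Xc = (ΔHm − |ΔHcc|)/(140 J/g), with cold crystallization subtracted. Shredding can make amorphous chains rigid and less digestible without changing that number.

At the glass transition, only mobile amorphous chains gain freedom to move. The reversing heat-capacity step, ΔCp, is therefore proportional to their share. Fully mobile PET gives 0.405 J/(g·K), so the mobile fraction is ΔCp/0.405. By mass balance, the rigid fraction is 1 − Xc − ΔCp/0.405.

Calculate both for particles and film. Reject the particles if mobile material has become rigid beyond measurement uncertainty.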